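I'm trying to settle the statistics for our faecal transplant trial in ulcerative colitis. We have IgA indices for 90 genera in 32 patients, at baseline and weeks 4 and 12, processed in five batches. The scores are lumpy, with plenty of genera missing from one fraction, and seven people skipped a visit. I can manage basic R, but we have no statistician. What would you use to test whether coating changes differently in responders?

I'd fit a linear mixed model per genus, which keeps patients who missed a visit. Use the log ratio of positive to negative abundance, with one pseudocount throughout, such as half a read. A genus absent from both fractions is missing, not zero. Before looking at response, keep only genera detected in both fractions in at least half the samples.

Also calculate rel_depth = log2(positive reads / negative reads) from each sample's raw totals, because unequal depth between fractions can shift scores even after rarefying.

With lmerTest loaded and visit and batch as factors, fit lmer(score ~ responder * visit + batch + rel_depth + (1 | patient), data = d). The interaction row from anova() tests whether coating changes differently in responders. Correct those p values with p.adjust(p, "BH"), then use emmeans for differences in change from baseline, with confidence intervals.

Tabulate batch and plot rel_depth against visit and response first, since no model can separate them if they coincide. Also check why visits were missed, because absences due to flares could bias the result.

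Given the lumpiness, confirm hits with a different pseudocount and a Wilcoxon test comparing patients' changes between groups. That test is also your fallback if residuals look bad, though it ignores batch and depth. Report hits with and without rel_depth, since imbalance could also reflect real coating differences, and be wary of any that vanish. Describe sparser genera without formal testing.

With 32 patients, expect to detect only large effects, so write down your primary genera and false discovery threshold beforehand. Plot abundance beside each hit, as apparent coating changes may reflect donor strains engrafting.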